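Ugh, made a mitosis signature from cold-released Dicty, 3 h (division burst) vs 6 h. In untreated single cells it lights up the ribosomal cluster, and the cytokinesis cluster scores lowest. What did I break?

Probably nothing at the bench. My bet is that your time points have reversed the signature. Mitotic mRNAs peak before visible division, and Dicty has almost no G1, so by 3 h the G2 growth genes, including ribosomal proteins, are already peaking. At 6 h, M/S transcripts are high ahead of the second division at around 8 h.

Deleting ribosomal genes won't fix it, and sampling just before the first burst is unlikely to either. Few of the M/S markers of untreated cells rise then, possibly because cold shock distorts that cycle.

The quickest test is to look up your cytokinesis cluster's markers in the bulk counts. If they're higher at 6 h, take the genes significantly up at 6 h over 3 h as a provisional M/S signature, so you may not need a repeat.

Also rule out a sign error or a score tracking depth. Confirm that positive fold changes in your original contrast mean higher at 3 h, plot score against UMI count, and use expression-matched control genes, as in AddModuleScore.

For a repeat, sample hourly from release to about 10 h in triplicate, with an untreated log-phase control. Count cells and fix some for DAPI at each harvest. Contrast roughly 5 to 7 h against 3 h, leaving out 0 to 2 h. These windows may shift with strain and medium, so settle them by where each cluster's markers peak.

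You can also build the signature from the untreated cells, taking 30 to 50 genes that correlate best with cyclin B, aurora kinase and polo kinase. Validate either version in an independent dataset or with a PCNA reporter, since scoring the same cells would be circular. High scorers will probably include late G2 cells as well as dividing ones.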